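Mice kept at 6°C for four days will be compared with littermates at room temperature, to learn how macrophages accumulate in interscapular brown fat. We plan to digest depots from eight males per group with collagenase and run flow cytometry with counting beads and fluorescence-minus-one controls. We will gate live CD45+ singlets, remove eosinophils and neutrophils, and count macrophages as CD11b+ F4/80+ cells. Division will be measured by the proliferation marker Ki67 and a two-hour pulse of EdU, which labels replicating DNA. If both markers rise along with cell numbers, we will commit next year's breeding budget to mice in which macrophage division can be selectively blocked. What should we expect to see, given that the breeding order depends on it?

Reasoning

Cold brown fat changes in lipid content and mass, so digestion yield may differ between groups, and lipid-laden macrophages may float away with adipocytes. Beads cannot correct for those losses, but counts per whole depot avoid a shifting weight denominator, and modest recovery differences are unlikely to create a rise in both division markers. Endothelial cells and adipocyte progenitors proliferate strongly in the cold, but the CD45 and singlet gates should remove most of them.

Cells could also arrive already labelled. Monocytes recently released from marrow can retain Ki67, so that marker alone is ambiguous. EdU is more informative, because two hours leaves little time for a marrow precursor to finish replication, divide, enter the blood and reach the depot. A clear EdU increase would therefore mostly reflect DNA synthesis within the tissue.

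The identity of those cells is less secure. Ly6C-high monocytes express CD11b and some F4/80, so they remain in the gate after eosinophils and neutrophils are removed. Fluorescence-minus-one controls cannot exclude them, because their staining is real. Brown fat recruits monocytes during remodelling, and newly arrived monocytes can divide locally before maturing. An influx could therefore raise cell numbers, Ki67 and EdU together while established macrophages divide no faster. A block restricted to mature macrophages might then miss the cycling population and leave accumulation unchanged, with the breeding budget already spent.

Removing monocytes would still leave a question, because two shared myeloid markers do not define a macrophage. Some dendritic cells express both, particularly those made from monocytes, and a Ly6C exclusion could leave them behind.

That makes them candidates, but no argument from these conditions ranks them above macrophages. It took experiments on cold-exposed brown fat to suggest that this dendritic population expands, and that dendritic cells seem to carry most immune proliferation while macrophages accumulate with little cycling. The evidence is thin and transcript-based, so the attribution needs checking in these mice.

The expected result is a rise in numbers, Ki67 and EdU, with moderate confidence that the division is chiefly dendritic. Hold the breeding order and split the gate in the planned cohort. After excluding Ly6C-high monocytes, count CD64 and MerTK double-positive cells as macrophages, and use CD11c, MHCII and CD209a on the others. Trace the EdU-positive cells back to these subsets, and buy the mice only if a clear increase survives the removal of dendritic cells.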